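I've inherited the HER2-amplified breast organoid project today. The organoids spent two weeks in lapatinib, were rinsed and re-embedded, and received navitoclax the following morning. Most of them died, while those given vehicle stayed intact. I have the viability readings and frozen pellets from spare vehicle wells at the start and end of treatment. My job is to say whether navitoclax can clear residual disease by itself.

"By itself" assumes HER2 was working again, yet a kinase can stay inhibited after its drug leaves the medium. This could have been an accidental combination. I don't know that it was, so I'll blot both sets of pellets for phosphorylated and total HER2, beside untreated organoids and organoids kept on lapatinib. If the ratio is back at the untreated level at both times, the claim is supported. Otherwise I'll write "sensitive in lapatinib-free medium one day after washout" and add that HER2 had not demonstrably recovered.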